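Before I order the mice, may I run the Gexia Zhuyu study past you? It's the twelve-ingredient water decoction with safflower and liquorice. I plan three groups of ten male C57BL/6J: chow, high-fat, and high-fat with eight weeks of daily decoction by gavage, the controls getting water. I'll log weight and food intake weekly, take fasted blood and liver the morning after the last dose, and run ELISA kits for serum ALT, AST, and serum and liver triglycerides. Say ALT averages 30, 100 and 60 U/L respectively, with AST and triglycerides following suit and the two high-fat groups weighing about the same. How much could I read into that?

ALT and AST leak from damaged hepatocytes, while liver triglyceride measures the stored fat itself, so you're looking at both injury and steatosis. Kits that report U/L or triglycerides are normally enzymatic assays, so check the format when ordering, but either way you're reading absorbance.

That makes me think about safflower, which is strongly coloured. Could something from the decoction be lowering the readings directly? Enough would have to be absorbed, persist overnight and survive dilution in the assay to take 40% off ALT, and then do much the same in the different triglyceride chemistry, in both serum and liver. That's far-fetched with sampling the morning after dosing. Gavage stress is shared, since the controls get water, and similar weights, backed by your intake records, would argue against the mice simply being put off their food.

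So I'd take it at face value. Going from 100 to 60 U/L removes 40 of the 70 units added by the diet, or about 57% of the excess. Provided the difference holds up against the scatter among your ten mice per group, you could say that the decoction partly protects male C57BL/6J mice from diet-induced liver injury and fat accumulation, and lowers serum triglycerides, without reducing body weight. The mechanism, active ingredients and any effect on fibrosis would be questions for later. I'd order the mice.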